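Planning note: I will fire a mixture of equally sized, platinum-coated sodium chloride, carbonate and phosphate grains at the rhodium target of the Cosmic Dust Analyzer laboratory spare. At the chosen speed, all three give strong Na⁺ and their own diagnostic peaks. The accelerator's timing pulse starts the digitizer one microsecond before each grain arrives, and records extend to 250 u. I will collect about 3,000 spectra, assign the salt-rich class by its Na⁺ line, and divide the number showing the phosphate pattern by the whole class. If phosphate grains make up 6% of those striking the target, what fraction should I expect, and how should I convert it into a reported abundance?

The measured fraction will equal the incident fraction if each kind of grain is equally likely to be recorded and classed as salt-rich, and if phosphate is recognizable whenever it is present.

The likeliest way to break that is to keep a phosphate grain's Na⁺ line while losing its heavier diagnostic peaks, so that it enters only the denominator. A recording triggered by the impact signal could start at a composition-dependent time, and a short record could end before the clusters arrive. Here, though, the accelerator starts the digitizer before impact regardless of chemistry. The expected sodium phosphate ions, Na₂PO₃⁺, Na₃HPO₄⁺ and Na₄PO₄⁺, fall at 125, 165 and 187 u, comfortably inside 250 u. Both ends of the spectrum are covered.

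Different ion yields would matter if I were comparing summed intensities, or if one salt hovered near threshold. I am counting grains, however, and all three give strong Na⁺ and their own diagnostic peaks at this speed. Unequal charging or transmission through the accelerator could change the mixture between reservoir and target, but the 6% already refers to grains that strike.

That leaves mistaken identity. Rhodium appears at 103 and 206 u and platinum mainly at 194–198 u, clear of the phosphate lines. Chloride gives clusters at 81 and 83 u, and carbonate at 129 u. Target residue could conceivably produce a mixed chloride–carbonate cluster at 187 u, but that one coincidence would not reproduce the whole phosphate pattern.

I should therefore expect about 180 phosphate spectra out of 3,000, or 6%. The binomial standard deviation is about 13 spectra, or 0.43 percentage points, giving a 95% range of roughly 5.2–6.9%. I see no appreciable risk of bias that calls for a correction factor. I will go ahead and report the observed ratio directly, with its binomial interval, as the number fraction of phosphate grains among those striking the target.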